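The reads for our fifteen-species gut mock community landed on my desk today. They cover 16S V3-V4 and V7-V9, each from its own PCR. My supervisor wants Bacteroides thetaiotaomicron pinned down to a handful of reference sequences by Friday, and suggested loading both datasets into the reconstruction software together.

I should also fit the community from each region separately, keeping the settings constant. The software explains read counts, so an overamplified region or miscalled reads can make the joint answer broader. Combining helps on average, but this species could be among the many exceptions.

Per run, I'll collect all its groups, apportion each frequency equally among members, and rescale to proportions p totaling one. Ambiguity is exp(−Σ p ln p). I'll report all three values and offer the least ambiguous list as tentative, after checking it against both regions' reads.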